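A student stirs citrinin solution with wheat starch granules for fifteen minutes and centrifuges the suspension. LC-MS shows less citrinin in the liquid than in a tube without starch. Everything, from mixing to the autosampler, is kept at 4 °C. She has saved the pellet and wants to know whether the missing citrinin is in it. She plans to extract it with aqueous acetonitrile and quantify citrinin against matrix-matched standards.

**1. When would measuring only extractable citrinin overlook a starch-bound form?**

This can happen after baking or similar heating, which can attach citrinin covalently. Testing for that requires heating with real starch, digesting with α-amylase and seeking conjugates that have lost water and CO₂, such as m/z 369.154. Methyl glucoside is an unreliable substitute there because it can consume citrinin without giving detectable conjugates.

**2. Does that concern apply to her tubes?**

No, it does not. Her samples stayed at 4 °C, so the heat that drives this chemistry was never supplied. Ordinary adsorption to the granules is the natural explanation, and her solvent extraction is the right test. She has no reason to add a digestion or a conjugate search.

**3. How should she finish?**

She should extract the pellet as planned and measure unchanged citrinin, checking extraction recovery with a spiked blank. After allowing for liquid trapped in the pellet, she should add the pellet and supernatant amounts and compare the total with the starch-free tube.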